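Seeing that each new film clip still shifts volunteers' mood ratings, you might assume that it still sways their decisions. Yet over successive blocks of choices, the influence on behavior can shrink sharply. Nobody knows why, but averaging across blocks waters down the effect.

A cell biologist can be misled too. Cells living with mild, permanent stress from a missing gene may show normal levels of the usual stress markers, although a sensitive reporter finds the pathway active. Feedback possibly quiets those markers. In both cases, a readout suited to a fresh challenge says little after long exposure, while another sign carries on.

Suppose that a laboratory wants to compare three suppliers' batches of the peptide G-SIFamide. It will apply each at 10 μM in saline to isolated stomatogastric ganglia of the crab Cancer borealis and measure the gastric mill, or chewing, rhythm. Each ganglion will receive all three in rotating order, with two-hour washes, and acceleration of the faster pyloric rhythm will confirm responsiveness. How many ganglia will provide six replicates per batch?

The tempting answer, six, counts repeat challenges as fresh ones. The applications correspond to the clips, chewing activity to the choices or stress markers, and pyloric acceleration to the reassuring mood ratings. Two thirds of the tests would fall on previously stimulated tissue, making good batches look feeble and hiding differences among them.

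The analogy implies no common mechanism, but the loss is known in this crab. One application at 10 μM in saline, like 1 μM in the animal's blood, suppresses later gastric mill activation for hours while pyloric acceleration persists. Rotating the order merely shares out the damage. Use eighteen ganglia, randomly assigned to one application of one batch, and count each as one replicate. Recognize the rhythm by inferior cardiac neuron bursts lasting a second or more, because the lateral and dorsal gastric neurons need not take strict turns.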